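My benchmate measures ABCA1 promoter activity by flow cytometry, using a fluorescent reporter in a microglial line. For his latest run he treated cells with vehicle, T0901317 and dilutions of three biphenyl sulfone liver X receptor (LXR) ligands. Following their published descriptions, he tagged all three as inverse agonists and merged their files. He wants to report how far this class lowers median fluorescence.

Fluorescence accumulates according to which receptor-coregulator complexes each ligand favours, and close relatives can favour opposing ones. Limited astrocytoma evidence makes BE1218 a partial ABCA1 reporter activator and GSK2033 and SR9238 suppressors, despite their common label. Merging files could conceal such a split.

He should separate them and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) from live-cell medians at each concentration. His groups should follow the sign at the working concentration, allowing for replicate error. Coactivator recruitment to LXRβ would support an activator assignment, while the microglial responses determine direction and size.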